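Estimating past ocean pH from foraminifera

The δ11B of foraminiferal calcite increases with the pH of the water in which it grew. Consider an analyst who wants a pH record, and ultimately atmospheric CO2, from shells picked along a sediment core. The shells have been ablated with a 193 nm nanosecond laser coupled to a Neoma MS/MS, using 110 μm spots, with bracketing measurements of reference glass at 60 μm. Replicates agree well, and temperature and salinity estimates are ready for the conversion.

These ratios need remeasuring before conversion. With this instrumentation, a beam wider on carbonate than on glass inflates δ11B, making pH too high and CO2 too low. Plasma-loading theory and experience with earlier spectrometers point the wrong way. Ablate both materials at diameters within 10 μm, keeping fluence, repetition rate and mode alike, and confirm accuracy with known carbonates. Diameter is the quantity to match, even when the masses removed differ. No universal correction exists, because the effect is sparsely documented and depends on material. Gauge it locally by widening spots on a uniform carbonate while the glass spot stays fixed.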